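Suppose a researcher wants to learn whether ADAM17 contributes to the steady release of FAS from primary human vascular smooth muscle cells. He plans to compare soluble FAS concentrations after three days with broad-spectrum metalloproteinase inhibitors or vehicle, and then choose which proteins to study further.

1. Would weak inhibition exclude ADAM17?

No. BB-94 and GM6001 only modestly affect FAS release from these cells, yet depleting ADAM17 decreases it.

2. What should he try before excluding it?

He should introduce two independent ADAM17 shRNAs and a non-targeting control into separate cultures, verify depletion, and measure FAS in 72-hour medium by ELISA, adjusting for cell number.

3. Would a decrease with both shRNAs demonstrate cleavage?

No. Cleavage that escapes the drugs and an indirect effect of depletion both remain possible. He should keep ADAM17 as a candidate contributor.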